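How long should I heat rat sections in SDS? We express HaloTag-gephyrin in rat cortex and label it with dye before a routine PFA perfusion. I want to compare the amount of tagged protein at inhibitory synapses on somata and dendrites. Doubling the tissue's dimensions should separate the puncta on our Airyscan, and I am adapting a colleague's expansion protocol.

Leave SDS out, since denaturation can wash away protein together with its dye. Anchor lightly (0.033 mg/ml acryloyl-X, 1 hour) and cast a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Then soak it in three changes of pure water, an hour apiece. Unsoftened mouse brain roughly doubles this way, so PBS is not needed to limit swelling. Experience across labs is mixed, and rat may differ. Try a spare section, checking cracks, landmark distances and total background-corrected fluorescence before and after.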